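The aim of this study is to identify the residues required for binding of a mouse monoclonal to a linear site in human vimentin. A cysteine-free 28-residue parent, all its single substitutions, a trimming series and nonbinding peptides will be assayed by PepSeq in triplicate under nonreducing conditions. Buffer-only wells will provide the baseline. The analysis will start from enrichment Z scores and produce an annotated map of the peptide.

We expect introduced cysteines to decrease enrichment throughout the peptide, and we anticipate no avidity benefit from dimerisation. Other flanking substitutions may produce large increases or decreases without a consistent amino acid pattern. Simply testing each variant against wild type would therefore label noncontact positions as important.

Flanks will be defined from the trimming series and analysed first. Their variants will be plotted by substituted amino acid against the range of wild-type replicates. We will report the median ratio of cysteine-variant Z to wild-type Z, together with the spread of ratios for all other residues. Because prior evidence is sparse, we will also state if the cysteine ratios fail to fall below one.

If the parent is strongly enriched, a position will be classified as critical when mean Z is under 5 for at least 12 of its 19 substitutions. Sensitivity to cysteine alone will not qualify. Critical positions outside the trimmed epitope will be flagged for review. Conclusions about affinity will require independent measurement, and disulfide formation will be discussed only as a hypothesis.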